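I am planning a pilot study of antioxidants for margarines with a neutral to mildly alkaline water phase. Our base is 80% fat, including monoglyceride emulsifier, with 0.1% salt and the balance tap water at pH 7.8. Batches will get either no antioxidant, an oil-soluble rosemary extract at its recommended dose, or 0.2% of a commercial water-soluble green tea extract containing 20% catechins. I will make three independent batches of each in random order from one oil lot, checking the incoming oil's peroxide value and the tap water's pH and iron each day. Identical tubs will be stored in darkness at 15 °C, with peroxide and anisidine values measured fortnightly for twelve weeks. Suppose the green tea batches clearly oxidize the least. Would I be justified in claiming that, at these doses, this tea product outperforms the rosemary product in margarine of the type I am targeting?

Your comparison should give you a trustworthy ranking of the tubs you actually make. One oil lot, independent batches and random order deal with most production differences, and your iron checks would catch a change in the water supply. Measuring anisidine alongside peroxide also keeps you from mistaking peroxide breakdown for protection. Unequal doses are acceptable because your claim names the products and doses.

But will the tea margarine still have a neutral to mildly alkaline water phase? You measure pH before the extract goes in. Since water is only about a fifth of the recipe, 0.2% overall becomes roughly 10 grams per liter there. Two grams are catechins, and the other eight are unspecified material that may include carrier and organic acids. Tap water usually has only a few millimoles of bicarbonate per liter to resist them. If small acids made up just 2% of the powder, they would supply around one to three millimoles of acid per liter, enough to bring many tap waters to pH 6.5 or well below. Your salt provides no buffering, and the rosemary extract, staying mainly in the fat, should shift the pH much less.

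That difference could decide the winner. Catechins are fairly stable in mild acid, whereas near pH 7.8 they can oxidize over hours to days, generating hydrogen peroxide that trace iron converts into radicals. Over twelve weeks, tea could protect well in water it had acidified, yet do little or even promote oxidation in a margarine that remained alkaline. All three batches would repeat the effect, and your daily water checks would look normal.

I think some acidification is likely, although its size depends on your powder and water, so I would not yet make the claim for your target type. Before production, measure the complete water phase with the extract dissolved and bring every treatment to the same target pH. Then check water separated from stored tubs. If the pH holds and tea still wins, your claim is justified.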